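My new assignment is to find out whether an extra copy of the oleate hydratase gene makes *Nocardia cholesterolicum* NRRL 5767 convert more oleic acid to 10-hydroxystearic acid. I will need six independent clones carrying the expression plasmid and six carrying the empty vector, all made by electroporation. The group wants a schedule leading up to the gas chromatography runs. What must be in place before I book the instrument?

The chromatography depends on twelve verified clones, so the step to protect is making the competent cells. If I followed habit and washed them on ice, I could be left with almost nothing to assay. Freshly prepared NRRL 5767 produces far more transformants after room-temperature washes than ice-cold preparations do. Without a direct comparison I can't assign the whole gain to temperature, but I know which preparation to start from.

I'll leave the wash bottles on the bench. After harvesting 100 mL of culture, I'll give the cells three washes in deionized water and one in 10% glycerol. Only when they are resuspended in 0.75 mL of 10% glycerol will they go on ice, and I'll pulse them immediately. The advantage isn't established for frozen cells, so I won't build the schedule around a freezer stock.

Even several micrograms of DNA should bring only tens of colonies. I'll allow several cuvettes per plasmid, plus one without DNA, and book the instrument once PCR has confirmed six clones of each kind.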